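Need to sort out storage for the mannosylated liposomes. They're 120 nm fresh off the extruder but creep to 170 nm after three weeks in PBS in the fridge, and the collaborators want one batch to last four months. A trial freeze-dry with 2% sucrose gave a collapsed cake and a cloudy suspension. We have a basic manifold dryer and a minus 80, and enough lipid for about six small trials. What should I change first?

Change the medium first: replace PBS with 10% sucrose in 10 mM HEPES, pH 7.4, and hydrate the lipid in it so sugar sits on both sides of the membrane. Your 2% was probably too little, while PBS lowers the collapse temperature and acidifies on freezing.

I'd also skip drying if your collaborators can accept dry ice shipments. Try these, keeping two trials in reserve:

1. Snap-freeze single-use aliquots, store at minus 80 and thaw quickly. This is my best bet.
2. Refrigerate some under nitrogen or argon, since removing salt may slow the growth.
3. Freeze-dry in the same buffer, with at least 5 g sugar per gram of lipid. Prefreeze at minus 80, keep fills under 5 mm deep, connect immediately and dry for 24 to 48 hours below 0.1 mbar.
4. Dry the same way with 10% trehalose instead, which tolerates slightly warmer drying and storage.

Rehydrate cakes with water to the original volume. Measure size straight after thawing or rehydrating to eliminate failures, then monthly, aiming for within about 10% of fresh and a PDI below 0.2. Check leakage of any cargo and mannose accessibility by concanavalin A agglutination.

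If cakes still collapse, suspect warming on the manifold and stay with freezing. If everything grows, try 2 mol% PEG-lipid, checking that it doesn't mask the mannose.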